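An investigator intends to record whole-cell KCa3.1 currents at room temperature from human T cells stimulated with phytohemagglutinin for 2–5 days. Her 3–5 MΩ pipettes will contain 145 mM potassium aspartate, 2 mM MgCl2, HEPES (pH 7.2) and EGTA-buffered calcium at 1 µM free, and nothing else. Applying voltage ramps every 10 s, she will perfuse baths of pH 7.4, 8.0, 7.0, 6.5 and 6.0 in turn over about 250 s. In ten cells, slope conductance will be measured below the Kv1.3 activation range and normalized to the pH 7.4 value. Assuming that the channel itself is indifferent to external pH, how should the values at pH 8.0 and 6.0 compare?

A channel indifferent to external pH should give the same conductance in every bath, provided that its activation and the background current stay constant. If the experiment nevertheless produced a convincing pH dependence, the hidden step would be the fixed order. The pH 8.0 reading always comes early and the pH 6.0 reading last, so normalization and agreement among ten cells could not distinguish acidity from elapsed time.

Rundown is the obvious candidate, because the pipette lacks ATP and phosphorylation supports KCa3.1 activity. A convincing false effect would require a loss of roughly 20% or more in the three minutes or so between those readings. However, gating depends directly on calcium binding to calmodulin that is constitutively attached to the channel and does not readily wash out. ATP-free aspartate solutions with 1 µM calcium are routinely used for KCa3.1 pharmacology over several minutes at room temperature. Some decline is plausible, but a large one is unlikely in 250 s. Drift in the opposite direction, from calcium washing in, should finish within roughly the first minute in such small cells with 3–5 MΩ pipettes.

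A second possibility is that the acidic bath lowers internal pH, which would release calcium from EGTA. The pipette continuously supplies HEPES, however, and the exposures are brief. Since 1 µM calcium already activates most of the conductance, a modest rise would add little. Shifts in Kv1.3 gating should also matter little, because the slope is measured below its activation range.

The values at pH 8.0 and 6.0 should therefore be approximately equal, both near 1, with pH 6.0 perhaps slightly lower through drift. The sequence should begin once the current has reached a plateau, and a final return to pH 7.4 would show whether any small difference reflects recording time.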